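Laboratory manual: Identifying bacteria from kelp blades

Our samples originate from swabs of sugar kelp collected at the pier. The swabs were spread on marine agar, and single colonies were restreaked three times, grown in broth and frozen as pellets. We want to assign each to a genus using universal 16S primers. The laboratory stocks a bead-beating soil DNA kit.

Use the stocked kit as usual. Swabbing and bead beating cause trouble when DNA comes directly from seaweed, because damaged host cells contribute chloroplast 16S genes and kelp alginate inhibits PCR. Those samples benefit from a detergent–enzyme wash, a clearing spin and bead-free extraction. These pellets come from repeatedly restreaked colonies, so no kelp material remains to be separated.

1. Thaw each pellet and resuspend it in the kit's lysis solution, so that clumps do not shelter cells.
2. Bead-beat and purify according to the manufacturer's instructions. Mechanical disruption helps open bacteria with tough walls.
3. Carry an empty tube through extraction and include a no-template PCR control, so that reagent contamination is visible.
4. Amplify the 16S gene and check for one band of the expected size, since extra products spoil sequencing.
5. Clean the product and Sanger sequence both strands. A pure isolate normally gives a readable trace, so recheck purity if peaks overlap.
6. Compare the consensus with a curated database and report the genus, because 16S often cannot separate close species.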